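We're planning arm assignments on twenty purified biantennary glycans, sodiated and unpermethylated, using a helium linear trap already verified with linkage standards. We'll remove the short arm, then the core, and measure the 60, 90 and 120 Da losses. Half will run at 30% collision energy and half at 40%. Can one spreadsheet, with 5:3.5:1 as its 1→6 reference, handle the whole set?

The two energies needn't trouble you, as these proportions change little from 25% all the way to 100%.

With any shared reference, I also ask whether the ions are formed as the reference ion was, because earlier cleavages can influence a later spectrum. For these glycans, trouble arises when the last preparative cut removes the 3-arm from the branching mannose. A pure 1→6 linkage then gives about 4:6:1 and can be misread as partly or wholly 1→3. Your last cut removes the core in every sample, which is exactly the condition your reference describes.

Go ahead with one spreadsheet. Score 5 : 3.5±1 : 1±0.5 as a longer 6-arm, and a 90 Da loss at least five times each of the others as a longer 3-arm. Treat values between those as possible mixtures.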